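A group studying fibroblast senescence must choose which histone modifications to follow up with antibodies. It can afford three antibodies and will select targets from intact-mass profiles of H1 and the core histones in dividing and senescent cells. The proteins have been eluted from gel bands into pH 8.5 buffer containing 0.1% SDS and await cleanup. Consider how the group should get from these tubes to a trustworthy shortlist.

Most people would first try acetone precipitation, so how could that distort the shortlist? In basic eluates, it can hide H1 entirely and create +98 Da satellites that look like modified histones.

Would chilling or shortening the incubation help? Neither reliably prevents these problems.

What should the group do? It should add one-third volume of 100% (w/v) trichloroacetic acid, reaching about 25%, then chill and centrifuge. The acidic pellet retains H1 and redissolves, with cold acetone used solely for washing. Evidence is sparse, so a standard should confirm H1 retention without new satellites before antibodies are ordered.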